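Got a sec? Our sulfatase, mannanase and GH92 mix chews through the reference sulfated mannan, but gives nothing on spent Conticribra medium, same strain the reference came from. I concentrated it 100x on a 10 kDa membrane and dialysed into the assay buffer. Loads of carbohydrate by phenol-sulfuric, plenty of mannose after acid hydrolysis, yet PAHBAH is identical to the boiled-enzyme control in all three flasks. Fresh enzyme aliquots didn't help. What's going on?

Most likely something concentrated along with the mannan is blocking the enzymes, which can fail completely on unpurified exudate. The inhibitor is unknown, but other sulfated glycans survive both steps and may bind them. Treat this result as inconclusive.

Purify by anion exchange before digesting. The mannan elutes late, so wash with 1.35 M NaCl, elute with 2.5 M and dialyse. On a new resin, collect salt steps and locate the mannose by acid hydrolysis. Five- and tenfold dilutions with 2 to 5 mM calcium chloride are worth trying meanwhile, but may not rescue it.

Spike reference mannan into the purified sample and digest it beside the same amount in buffer, with boiled controls. A smaller gain in the sample means interference remains, so purify further. Also add mannose to a portion just before PAHBAH. If that reads low, the assay is being suppressed, so dilute before reading.

If the spike digests normally but your purified material doesn't, the problem is the substrate. Mannose after hydrolysis could come from other polymers, so the target may be scarce. Alternatively, it may carry extra sulfates or other substituents that stall the whole sequence, since even one strain can vary with growth conditions. Compare the purified fractions with the reference by carbohydrate PAGE and sulfate-to-mannose ratio, then digest at matched mannose concentrations. If the right fraction is missing, regrow using the reference's medium and harvest stage.

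Check your boiled control's absolute reading too, because a high background could hide modest release. Keep PAHBAH as the readout, since your mix releases mostly mannose-6-sulfate. Measuring free mannose would need an additional, exo-acting mannose-6-sulfate sulfatase.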